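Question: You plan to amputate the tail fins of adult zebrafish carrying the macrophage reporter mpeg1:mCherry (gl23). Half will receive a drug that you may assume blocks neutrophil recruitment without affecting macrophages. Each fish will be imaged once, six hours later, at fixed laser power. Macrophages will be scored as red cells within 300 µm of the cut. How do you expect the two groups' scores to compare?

Model answer: Cumulative photobleaching can be set aside, because each fish is imaged only once.

The weaker point is that one label defines the cell type, at a life stage for which we are given no evidence of its exclusivity. Lineages often share markers, and an unrecognised sharer both enlarges the count and lends it its own responses. In early chick retina, for example, the ganglion cell marker neurofilament-M also appears briefly in precursors of other neurons, which then get counted as ganglion cells.

Here any red neutrophils would be scored in controls but kept away from treated wounds. I would therefore suspect a lower score with the drug, which could be misread as showing that macrophages depend on neutrophils to arrive.

The specific reason is that gl23 labels some neutrophils in larvae. Combined with mpx:GFP (i114), it gives roughly 14% double-positives among labelled cells at six-hour tail wounds. The overlap is only about 2% with colour-swapped lines and also varies with injury, so its size in adult fins must be measured.

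I would use fish carrying both reporters, set thresholds on single-transgenic siblings, and classify cells uniformly filled with both colours as neutrophils. If they explain the drop, double-positives should decline with treatment while red-only counts stay level.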